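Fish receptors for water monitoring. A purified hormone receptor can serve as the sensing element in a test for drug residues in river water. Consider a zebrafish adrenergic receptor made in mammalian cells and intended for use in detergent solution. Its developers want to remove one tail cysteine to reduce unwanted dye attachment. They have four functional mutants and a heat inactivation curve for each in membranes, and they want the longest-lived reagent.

Purify all four mutants and wild type into the sensor's detergent before rejecting any of them. Keep ligand and cholesteryl hemisuccinate equal, warm the samples until wild type loses activity at a measurable rate, and collect aliquots on ice. Try 40–42 °C first, going lower if decay is too fast. Subtract background and compare the fraction of initial activity remaining.

Membrane curves cannot substitute for this comparison. A receptor deprived of palmitate may be stable in a bilayer and fragile after extraction, possibly because the lipid normally anchors its tail in the micelle. Another mutant may look damaged in membranes yet last almost as long as wild type once purified.

For the same reason, a low membrane melting temperature does not identify the acylated cysteine. Digest wild type and mutants without reduction or alkylation, use tandem mass spectrometry to find the cysteine bearing an extra 238.23 Da, and preserve it. The modification is easily lost, so a negative result proves little.

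This behavior is known from a single mammalian receptor. Confirm the fish construct's lifetime under actual sensor conditions.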